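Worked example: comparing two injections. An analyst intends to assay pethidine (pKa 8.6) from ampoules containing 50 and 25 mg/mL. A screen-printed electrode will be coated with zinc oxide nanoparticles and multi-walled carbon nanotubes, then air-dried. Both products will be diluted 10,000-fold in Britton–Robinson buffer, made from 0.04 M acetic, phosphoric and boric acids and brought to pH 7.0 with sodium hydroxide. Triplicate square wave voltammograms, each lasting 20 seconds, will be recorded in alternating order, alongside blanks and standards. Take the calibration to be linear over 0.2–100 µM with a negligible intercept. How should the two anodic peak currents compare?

We can start with what is in the cell. Diluting 10,000-fold gives 5 and 2.5 µg/mL, or about 17.6 and 8.8 µM as pethidine hydrochloride. Both sit comfortably inside the linear range.

Could pH distort the comparison? Oxidation involves the tertiary amine, and at pH 7.0 only about 2.5% is unprotonated, so the response can depend on pH. A difference of 0.1 unit would change that fraction by roughly a quarter. But we dilute both products in the same buffer, near phosphate's best buffering range, and the tiny amount of injection cannot shift it appreciably. Any error in setting the pH is shared by both samples and the standards, so it cancels.

What about timing? Pethidine could accumulate on the nanotubes while we wait, or its products could gradually foul them. However, the scan is instrument-timed, and alternating the order spreads drift across both samples. We might expect a few percent of scatter, far short of a twofold difference, and the standards would reveal substantial drift.

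So we expect the 50 mg/mL product to give about twice the blank-corrected anodic peak current of the 25 mg/mL product, at essentially the same potential.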